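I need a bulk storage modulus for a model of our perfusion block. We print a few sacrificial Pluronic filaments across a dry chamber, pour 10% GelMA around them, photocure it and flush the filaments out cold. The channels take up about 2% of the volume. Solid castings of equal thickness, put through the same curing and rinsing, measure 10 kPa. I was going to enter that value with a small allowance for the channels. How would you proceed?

Your approach is sound. A much larger correction is needed when GelMA itself is extruded among gelatin microparticles, which appear to leave pores throughout it on melting and can cut its modulus by over an order of magnitude. You pour your GelMA into a dry chamber around a few filaments. The material between the channels is therefore ordinary cast gel, and the voids are the ones you designed.

First, decide how the model represents those voids. If it draws the channels explicitly, give the surrounding gel the full 10 kPa, because the geometry already accounts for the missing material. If it treats the block as uniform, take off a few percent and enter about 9.5 kPa. That adjustment may well be smaller than the scatter among your castings.

Next, image a cross section to confirm that the channels have the intended diameter and that the gel filled in around them.

Finally, run the model at the upper and lower ends of your cast measurements to see whether the uncertainty affects your design.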